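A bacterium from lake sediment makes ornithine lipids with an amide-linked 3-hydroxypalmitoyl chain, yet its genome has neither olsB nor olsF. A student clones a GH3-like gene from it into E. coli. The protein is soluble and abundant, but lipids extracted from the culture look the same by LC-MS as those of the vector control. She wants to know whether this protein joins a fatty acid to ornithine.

**1. What would be wrong with reporting the protein as inactive?**

It could discard the right gene. An active GH3-like enzyme can make nothing detectable in living E. coli. A shortage of free fatty acid is a possible, unproven reason, and feeding may fail because imported acids become acyl-CoA.

**2. Which experiment should she run?**

She should assay crude lysate. Dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, then sonicate in Tris for 20 minutes. Make up to 200 µL with 100 µL extract (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine (1 mM is an untested starting point). After 30–60 minutes at 30°C, extract the lipids for LC-MS. A real product is absent from vector lysate and drops sharply without ATP, magnesium or fatty acid.

**3. Is 3-hydroxypalmitate enough as the substrate?**

No. The acid suggested by the finished lipid can give a far weaker signal than palmitate, whose product appears at [M−H]⁻ 369.312. Evidence for this preference is limited to one enzyme, so she should test both acids separately.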